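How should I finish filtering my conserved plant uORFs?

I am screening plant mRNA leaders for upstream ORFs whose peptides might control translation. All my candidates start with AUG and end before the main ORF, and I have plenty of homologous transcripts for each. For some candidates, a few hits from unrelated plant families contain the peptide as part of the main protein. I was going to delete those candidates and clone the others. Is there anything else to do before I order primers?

Hold off on deleting them. Your rule would remove the S-adenosylmethionine decarboxylase uORF, which is an established regulator. Genes like that also produce fused splice variants, so a real regulator can look fused in around one transcript in four, scattered across the flowering plants. You need to know how common fusion is for each candidate compared with known regulators.

1. Add known regulatory uORFs to your list as positive controls.
2. Run each uORF against RefSeq transcripts with tBLASTx. Such short queries need an E-value limit as loose as 2000.
3. Retain hits that also match the main ORF at E < 0.1, in frame within the transcript's largest ORF.
4. Score a hit as fused when the uORF match is within that largest ORF, whatever the frame, and as separate otherwise.
5. Compute fused / (fused + separate) wherever you have ten or more transcripts.
6. Set aside candidates at 0.3 or higher, after confirming that your controls pass in your database release. This limit accommodates the known peptide-dependent plant families.
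7. Require conservation of the same peptide region in at least three orders. With one sequence from each, look for median pairwise Ka/Ks < 0.5.
8. Inspect protein databases and annotated isoforms. Tolerate fusions in a few species, and mark widespread ones as ambiguous.

Keep candidates just under 0.3 eligible for cloning, even if you leave them out of a conservative catalogue. Regulators and N-terminal fragments can both land there, and neither taxonomic spread nor Ka/Ks separates them. A sequence might even do both jobs. The cutoff is a rule of thumb with unknown error rates, supported near the boundary by a single family.

For your primers, plan a native-leader reporter and a mutant that frameshifts the conserved region but returns to frame before the stop. Normalize activity to a co-transfected control and divide by normalized reporter mRNA. Increased translation in the mutant supports sequence-dependent repression. A flat result is inconclusive, since some peptides act only with a particular metabolite or condition.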